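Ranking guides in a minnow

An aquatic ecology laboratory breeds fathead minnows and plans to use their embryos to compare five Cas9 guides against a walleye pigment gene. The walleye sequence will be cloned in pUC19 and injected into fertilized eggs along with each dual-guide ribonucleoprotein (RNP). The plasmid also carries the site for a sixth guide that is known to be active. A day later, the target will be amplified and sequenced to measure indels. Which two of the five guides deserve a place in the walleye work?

A quick reading from whole-embryo lysate risks rejecting good guides. In zebrafish embryos injected with pUC19 targets, such lysate shows too little plasmid editing unless nuclei are isolated, a lesson drawn from laboratory practice rather than a documented comparison. Unedited plasmid in the cytoplasm probably dilutes the copies repaired in nuclei. Minnows are untested, so assume the same problem and begin with the zebrafish procedure.

1. Inject 10 pg of plasmid into the cytoplasm of one-cell embryos, then 3 fmol of RNP into the yolk.
2. After 24 hours (at 28°C for zebrafish, or the usual rearing temperature for minnows), dechorionate 20 embryos per guide. Wash three times in 1 ml of ice-cold buffer containing 125 mM NaCl, 5 mM MgCl2, 100 mM glycine and 20 mM HEPES pH 7.6.
3. Homogenize on ice in 20 μl of buffer and centrifuge at 10,000×g for 8 minutes at 4°C.
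4. Resuspend the pellet in 200 μl of ice-cold buffer, underlay with 200 μl of ice-cold 1 M sucrose in PBS, and centrifuge at 5,000×g for 8 minutes at 4°C. Repeat once. This separation of the nuclei is the step that matters most.
5. Lyse the pellet at 0.05 embryo/μl in 10 mM Tris-HCl pH 8, 0.1 mM EDTA, 0.2% Triton X-100 and 200 μg/ml proteinase K. Heat at 55°C for 2–3 hours, then at 95°C for 10 minutes.
6. Amplify about 600 bp across the target with backbone primers, Sanger sequence, and estimate indels with TIDE.

Because the species is new to the assay, split a batch injected with the sixth guide between whole lysate and nuclei. Only clear, similar editing in both would justify dropping the isolation. Expect the nuclei to show more, and in that case rank all five candidates roughly from nuclear DNA and take the top two forward.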